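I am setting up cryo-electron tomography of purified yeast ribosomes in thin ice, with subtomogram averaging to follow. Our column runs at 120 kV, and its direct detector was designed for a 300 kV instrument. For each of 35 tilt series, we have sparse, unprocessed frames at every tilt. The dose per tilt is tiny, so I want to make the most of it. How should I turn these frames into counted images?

Let the size of each electron's footprint decide how it is recorded. After gain correction, threshold the frames and label connected clusters. A cluster covering five or more pixels should share one count equally among them, so eight pixels receive one eighth each. Smaller clusters go at their sub-pixel, intensity-weighted centroids.

Centroiding everything wastes signal on this sensor at 120 kV. Large clusters carry a weak tail, probably backscatter, that pulls the centroid off the landing site. Even the brightest pixel does better, but equal sharing also stops uncertain positions from adding fine-scale noise.

This happens in the sensor, so it should carry over to tomography, although the evidence comes from single-particle work on one detector model. To confirm the boundary, make averages from each cluster size with equal counts and the same particles and poses. Start sharing at the size where the half-map Fourier shell correlation falls away.

Finally, repeat motion correction, tilt alignment and averaging on the recounted images, because part of the benefit may come through better alignment.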